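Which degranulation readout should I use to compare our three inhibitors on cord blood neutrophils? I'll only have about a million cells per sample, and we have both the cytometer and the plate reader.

I'd rank the inhibitors on released MPO, measured by ELISA, and run flow cytometry for CD63 and CD66b on the cells from the same wells. CD63 also travels on other vesicles, so it can understate inhibition of release more for one pathway than another. That may not happen with your compounds in cord cells, but check that the readouts agree before relying on CD63 alone. Flow adds a secondary granule marker, and lets you exclude dead cells and the nucleated red cells that contaminate cord blood preparations.

Give each treatment its own unstimulated well, since inhibitors may shift resting CD63. At 20,000 cells per well, three inhibitors at four concentrations, each with two stimulated wells and one unstimulated, take 720,000 cells. That leaves enough for unstimulated and stimulated vehicle controls in triplicate, plus a fluorescence-minus-one control. Use beads for compensation, and test all three inhibitors on every cord so that donor variation doesn't decide the ranking.

Work in 100 µL of HBSS with calcium, magnesium and 0.1% BSA in a polypropylene plate. Pretreat for 20 to 30 minutes at 37°C, with DMSO matched throughout. Add cytochalasin B at 5 µg/mL for the last 5 minutes, then 1 µM fMLF for 15 minutes. If your inhibitors affect actin or priming, replace cytochalasin with 10 ng/mL TNF for 15 minutes and expect a smaller response.

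Chill, spin and save the supernatants at -80°C, then stain on ice for 20 to 30 minutes for CD63, CD66b, CD45, Siglec-8 and viability. Siglec-8 excludes eosinophils, which CD16 alone separates poorly from immature cord neutrophils. Aim for 5,000 live neutrophils per well, and drop toxic doses because dead cells leak MPO. Calculate inhibition separately for MPO and median fluorescence after subtracting each treatment's own unstimulated baseline, averaging over at least three cords.

If the readouts disagree, base claims about release on MPO and ideally confirm with elastase. I'd use a kinetic fluorogenic assay, expressed as a percentage of a detergent-lysed total, and add each inhibitor to control supernatant to check for direct interference. A lactoferrin or MMP-9 ELISA is the better choice for secondary or tertiary granule contents, especially if your compounds fluoresce in the antibody channels.

Pilot the doses and ELISA dilution on adult blood first, checking that MPO rises clearly at this cell number. Keep the time from delivery to assay short and consistent, since delays raise baseline activation.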